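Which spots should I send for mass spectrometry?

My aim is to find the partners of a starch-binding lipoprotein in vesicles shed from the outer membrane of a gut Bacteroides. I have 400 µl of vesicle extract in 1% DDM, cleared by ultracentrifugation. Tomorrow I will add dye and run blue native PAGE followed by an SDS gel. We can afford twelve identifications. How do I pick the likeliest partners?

Pick spots directly above or below your lipoprotein, but wash the extract first so that alignment is readable. Vesicle extracts can streak badly enough to hide even abundant complexes. The suspected culprit is solubilised lipid, which your clearing spin leaves in the supernatant.

Keep everything cold and reserve some untreated extract. As a starting point, mix 200 µl with 1.8 ml of native sample buffer containing 0.5% DDM. Bring it back to 200 µl in a 100 kDa regenerated cellulose ultrafilter at about 3,000 × g, mixing gently between short spins. Tighter filters would accumulate DDM micelles. Remeasure the protein, then add 0.5 µl of 5% Coomassie G-250 per 20 µl immediately before loading.

Support for this comes from qualitative gels in one species, so run equal protein amounts of washed and untreated material. Check that your lipoprotein has not escaped into the filtrate or shifted into new subcomplexes. Then spend your identifications on the target and the compact spots sharing its vertical line, treating those as candidates to confirm.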